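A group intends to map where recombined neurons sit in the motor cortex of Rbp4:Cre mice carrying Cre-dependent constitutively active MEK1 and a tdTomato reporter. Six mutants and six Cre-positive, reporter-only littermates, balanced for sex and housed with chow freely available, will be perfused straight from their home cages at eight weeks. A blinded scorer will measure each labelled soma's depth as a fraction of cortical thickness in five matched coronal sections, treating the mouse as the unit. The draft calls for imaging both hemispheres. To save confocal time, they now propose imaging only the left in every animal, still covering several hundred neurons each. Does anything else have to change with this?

With the mouse as the unit, the precision of this comparison depends mostly on how much the six animals in each group differ from one another. Several hundred somata across five sections already describe one mouse's depth distribution well. The right hemisphere would add cells that share the same genotype, developmental history and fixation, so it would tighten the group estimate only slightly. Halving the count would matter more for estimating the frequency of very rare displaced cells, but the stated aim is to map where the labelled population sits.

The likeliest way for a clean, blinded result from one side to mislead would be for MEK1 activation to affect the hemispheres differently. Nothing here gives it much reason to. Recombination is driven by an inherited transgene expressed on both sides, and there is no injection, lesion or implant. The mice feed freely and come straight from their home cages, so there is no trained reaching limb to make one motor cortex special. Individuals may have a preferred paw, but laminar position is largely settled around the first postnatal week, and ordinary paw use is unlikely to shift it appreciably. Any modest, consistent anatomical asymmetry is matched by using the left in both genotypes.

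Section geometry could also matter, since two hemispheres can average out some of the error from a tilted cut. However, the sections are matched, and expressing depth as a fraction of cortical thickness removes much of the effect of tilt and shrinkage. What remains should not follow genotype. Active MEK1 might enlarge somata or expand the neuropil, changing relative depth without altering migration, but that would be equally true with both sides imaged, and the map would still correctly show where the cells lie. Even an occasional section flipped during mounting would merely substitute an equivalent sample.

The saving therefore costs little information and introduces no evident bias. The group can image the left hemisphere in every animal and leave the rest of the design as it is.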